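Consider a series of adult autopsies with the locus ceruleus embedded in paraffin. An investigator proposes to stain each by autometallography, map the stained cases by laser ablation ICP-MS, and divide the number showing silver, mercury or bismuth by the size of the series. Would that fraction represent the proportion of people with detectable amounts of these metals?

Start with how each result arises. A positive stain requires enough grains to develop from certain inorganic deposits. A positive map requires enough of the element, in any form, in the ablated tissue. Neither condition logically guarantees the other.

Cases therefore fall into four classes: both positive (a), stain only (b), map only (c) and neither (d). Among N cases, the proportion detected is (a + b + c)/N. The proposal yields a/N, which is equal only if b and c are zero.

In this tissue, stain-only cases occur, and c is roughly half or more of c + d, most often through silver. If a fraction s stains, skipping the unstained cases thus loses about (1 − s)/2 of the series or more. This is a rough guide, so c must be measured. Screening by map would instead lose b.

Even in class a, a mapped element need not be the one in the grains, and attributing them to silver requires a silver-removal control.

To obtain all four counts, stain and map every case, using the same side of adjacent sections.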